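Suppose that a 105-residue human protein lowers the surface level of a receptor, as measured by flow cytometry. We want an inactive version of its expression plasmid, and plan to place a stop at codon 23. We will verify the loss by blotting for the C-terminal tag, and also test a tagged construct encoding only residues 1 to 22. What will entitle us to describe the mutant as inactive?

A blot reports only molecules that carry the epitope, whereas an activity assay responds to anything active that the plasmid makes. A ribosome stopping at codon 23 releases 22 residues and never reaches the tag. The band therefore disappears whether or not the allele works.

The fragment construct cannot fill this gap, since it differs from the allele twice over: it gains a tag and loses the downstream sequence. The two kinds of construct really can disagree. With Puumala virus NSs on a plasmid, a stop at codon 21 abolishes the tagged bands and preserves full inhibition of an interferon reporter, yet the tagged first 20 residues are inactive. Perhaps the tag disables the peptide, or perhaps the activity requires sequence beyond the stop.

To learn whether anything similar holds for our protein, we must therefore test the allele itself against one that differs as little as possible but yields no product. The steps follow from that requirement.

1. Retain the exact codon 23 allele, with all its downstream sequence and no fusion to its peptide.
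2. Make a matching allele with a stop at codon 2, or remove the first start codon together with nearby in-frame starts. Blot for downstream products, because removing the first start alone can leave a shorter protein.
3. Measure surface receptor with both alleles, wild type and empty vector in one run, and repeat with independent transfections.
4. Compare the two mutants. If the codon 23 allele lowers the receptor more than the productless allele does, it is an active truncation. If they behave alike, it is null for this activity.
5. Pair any tagged fragment with an otherwise identical untagged one, and never let its inactivity reverse step 4.

We will accordingly build the codon 2 allele first, and list the codon 23 plasmid as a truncation unless the two match.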